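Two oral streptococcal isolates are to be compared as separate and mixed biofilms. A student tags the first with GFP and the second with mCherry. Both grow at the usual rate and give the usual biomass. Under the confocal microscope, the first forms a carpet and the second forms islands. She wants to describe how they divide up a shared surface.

**1. Do the islands belong to the second isolate's natural form?**

She cannot tell yet. An mCherry construct can cause aggregation, and growth and biomass do not reveal arrangement.

**2. Would a normal carpet from the first isolate carrying mCherry clear the construct?**

No. The effect can be confined to one isolate, and its frequency is unknown.

**3. What should she do before mixing?**

She should make both isolates in both colors, image all four singly against their untagged parents with a common counterstain, and pair only versions that keep their parent's architecture.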